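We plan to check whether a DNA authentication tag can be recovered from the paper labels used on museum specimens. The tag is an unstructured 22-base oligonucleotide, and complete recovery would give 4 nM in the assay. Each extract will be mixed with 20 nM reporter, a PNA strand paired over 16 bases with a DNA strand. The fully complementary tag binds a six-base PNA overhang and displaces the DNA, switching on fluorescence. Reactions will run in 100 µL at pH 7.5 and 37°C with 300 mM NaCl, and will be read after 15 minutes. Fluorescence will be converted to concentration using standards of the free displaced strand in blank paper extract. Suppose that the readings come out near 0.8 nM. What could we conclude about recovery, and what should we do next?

The direct reading is 0.8/4 = 20% recovery, but that requires each recovered tag to have released one DNA strand by the time you read the plate.

Several possible objections are weak. The reporter is in 20/4 = fivefold excess, so it cannot run out. The tag is unstructured and gains six base pairs, so displacement should be strongly favoured. Quenching and background fluorescence from the paper are largely covered by making the standards in blank extract.

Those standards, however, are already displaced, so they say nothing about whether the reaction finishes in 15 minutes. A six-base overhang in an all-DNA system often gives a rate constant near 10⁶ per molar per second. At 20 nM, that means 10⁶ × 20 × 10⁻⁹ = 0.02 per second, or a time constant of 1/0.02 = 50 seconds, which would be ample.

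Your reporter need not share that rate. Branch migration here requires breaking PNA–DNA pairs, which are very stable, and the uncharged overhang may collapse on itself and be less accessible. Favourable binding does not guarantee fast exchange, and 300 mM salt is no assurance with a neutral backbone. Complete recovery would read as 20% if the rate constant were about −ln(0.8)/(20 × 10⁻⁹ × 900) ≈ 1.2 × 10⁴ per molar per second. Nothing you have described excludes that. A slow reaction would also give reproducible readings proportional to the tag, so nothing would look wrong.

Provided the signal exceeds that of reporter in untagged extract, I would conclude that tag is detectable and that recovery is at least about 20%, but could be much higher. I am confident that these readings cannot separate loss from incomplete reaction, and suspect the latter contributes, though that is unmeasured.

Before changing the extraction, add 4 nM intact tag to blank paper extract and run it with the reporter beside your samples, reading at 15 minutes and onward to a plateau. If it reads near 4 nM at 15 minutes, recovery really is about 20%. If it also reads near 0.8 nM, recovery is probably nearly complete, and you should calibrate with tag standards taken through the same reaction.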